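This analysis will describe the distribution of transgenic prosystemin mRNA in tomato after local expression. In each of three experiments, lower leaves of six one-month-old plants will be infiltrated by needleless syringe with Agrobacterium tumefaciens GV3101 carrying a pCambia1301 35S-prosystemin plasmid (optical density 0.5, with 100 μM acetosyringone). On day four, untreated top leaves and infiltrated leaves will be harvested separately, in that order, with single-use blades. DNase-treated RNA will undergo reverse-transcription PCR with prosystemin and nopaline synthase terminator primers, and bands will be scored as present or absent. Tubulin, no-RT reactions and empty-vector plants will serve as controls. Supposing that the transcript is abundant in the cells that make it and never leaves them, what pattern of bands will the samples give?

The prosystemin–terminator band will be present in leaves infiltrated with the prosystemin construct and absent from the untreated top leaves of the same plants. Both leaf types from empty-vector plants will lack it. Tubulin will amplify from every reverse-transcribed sample, and the no-RT reactions will be blank.

The infiltrated leaves will be positive because day four falls within the usual window of transient expression, and an abundant transcript is easily detected. The primer pair requires prosystemin sequence joined to the transcribed part of the nopaline synthase terminator, a junction found only in the transgene. The plant's own prosystemin mRNA will therefore give no band, even if infiltration wounds the plant and increases its expression in the top leaves.

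A band in a top leaf could arise without RNA movement if Agrobacterium travelled there and transformed cells locally. The bacterium can move within plants, but syringe infiltration places it in the air spaces of the treated leaf, where nearly all of it stays. Enough bacteria would have to reach the shoot tip, transfer T-DNA and produce detectable transcript within four days, which is unlikely to affect the pattern across 18 plants. Plasmid DNA from a few stray bacteria would be removed by DNase, and any that survived would show in the no-RT reactions. Harvesting top leaves first with single-use blades also closes the most likely route for carrying over transcript from the strongly positive tissue.

A top leaf with a tubulin band and no transgene band will be scored as a valid negative. That result, paired with a positive infiltrated leaf in each of the three experiments, will be read as transgenic mRNA remaining at the site of expression, with no detectable movement to the top leaves.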